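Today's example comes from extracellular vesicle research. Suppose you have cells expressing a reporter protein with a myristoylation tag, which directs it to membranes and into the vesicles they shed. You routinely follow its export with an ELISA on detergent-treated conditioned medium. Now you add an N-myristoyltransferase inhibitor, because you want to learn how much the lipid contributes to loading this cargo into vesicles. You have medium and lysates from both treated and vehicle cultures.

Before reading that plate as vesicle cargo, remember that it counts every reporter molecule in the medium. A protein that loses its membrane anchor may still get out. HIV-1 Gag is the warning here: blocking its myristoylation can increase antigen outside the cell while particle release collapses, apparently because soluble Gag escapes. Whether your reporter does likewise is unknown, so you have to separate the two pools.

Confirm that your dose reduces myristoylation without killing cells. Clear the medium and reserve a sample for total reporter. Without adding detergent, ultracentrifuge the rest under conditions known to recover your vesicles. For Gag particles, that means about 120,000 g through 20% sucrose for an hour at 4°C, but check recovery for your own material. Blot equal proportions of the pellets, and assay the upper liquid too.

Now calculate treated over vehicle for total, pelleted and cellular reporter. If the pellet falls while cellular reporter holds steady, less cargo is leaving in vesicles, however high the total climbs. Count vesicles as well, because the drug affects host proteins and might change their number.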